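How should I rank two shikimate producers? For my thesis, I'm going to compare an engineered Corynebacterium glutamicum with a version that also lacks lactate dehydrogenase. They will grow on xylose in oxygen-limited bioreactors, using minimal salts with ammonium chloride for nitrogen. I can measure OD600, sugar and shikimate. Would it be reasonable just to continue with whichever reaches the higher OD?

OD alone could cost you your best producer. A Δldh C. glutamicum making 3-amino-4-hydroxybenzoate under oxygen limitation beats its parent's titre despite growing poorly in urea-free medium, and urea improves that growth. Whether this carries over to shikimate on xylose is open.

Find out by running both strains with and without urea, replicated under identical aeration, agitation and volume. Try several doses, and assay shikimate alongside OD. Adopt urea for both if it improves growth without lowering titre. Either way, keep a slow strain that produces well, and rank on fed-batch titre and yield in the same medium.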